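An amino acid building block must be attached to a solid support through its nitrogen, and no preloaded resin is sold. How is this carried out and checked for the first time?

The usual route is reductive amination onto a backbone amide linker (BAL) aldehyde resin, with the carboxyl group protected, often as an allyl ester.

1. Swell 50 mg of resin in DMF for 30 minutes.
2. Shake with 10 equivalents each of amino ester hydrochloride and sodium cyanoborohydride in DMF for two hours in a hood, then repeat. Add 1% acetic acid for free bases, and segregate cyanide waste.
3. Wash thoroughly. A positive chloranil test indicates secondary amine, while dinitrophenylhydrazine reveals leftover aldehyde.
4. Double couple an Fmoc amino acid using HATU and DIPEA, until chloranil is negative.
5. Measure Fmoc release from dried, weighed resin, and confirm identity by TFA cleavage and LC-MS.

Keep the bulk Fmoc protected until needed, because deprotected dipeptide allyl esters readily form diketopiperazines.

Poorly soluble omega-amino acids can go onto indole aldehyde resin unprotected. Form the imine in 3:2 acetic acid/methanol over plenty of 3 Å sieves, remove the sieves and reduce, then protect the carboxyl before coupling.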